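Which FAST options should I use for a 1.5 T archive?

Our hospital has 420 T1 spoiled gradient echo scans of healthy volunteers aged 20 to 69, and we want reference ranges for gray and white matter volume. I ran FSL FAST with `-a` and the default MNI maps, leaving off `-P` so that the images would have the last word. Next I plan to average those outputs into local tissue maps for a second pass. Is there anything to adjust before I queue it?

Yes, redo the first pass without priors. FAST fits its tissue classes iteratively, so the starting point can affect where it finishes. MNI initialization can be less accurate than using no priors and appears to favor white matter over gray. Your local maps would inherit part of that bias, because averaging cannot cancel an error common to its inputs.

Start with bias-corrected, extracted brains in native space and run `fast -t 1 -n 3 -o first brain`. Keep the partial volume maps, and review them for repeated mistakes, such as lesions counted as gray matter.

Split the volunteers into five-year bands, or decades if numbers are low. Within each band, bring gray matter to a common intensity, align rigidly to MNI so that brain size is retained, and average. Register everyone nonlinearly to that average and average again, moving from coarse to fine warps. Stop when the root mean square difference between consecutive templates plateaus.

Carry each volunteer's partial volume maps through their final transform, and take a separate mean for each tissue. Register these priors back to each member of the band, then run:

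`fast -t 1 -n 3 -a band2subject.mat -A csf gm wm -P -o final brain`

Do include `-P` this time. It keeps the priors in use after initialization, and without it you should not count on any benefit from matching ages.

Before publishing ranges, have some held-out scans labeled manually. For gray and white matter separately, calculate signed volume differences and Dice, which is twice the overlap divided by the sum of the two mask volumes. Score your existing run and the prior-free run too. Expect improvement over prior-free output in gray matter, but not necessarily in white. Direct evidence is sparse, especially in older adults, and there is no established correction factor that would rescue your current volumes.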